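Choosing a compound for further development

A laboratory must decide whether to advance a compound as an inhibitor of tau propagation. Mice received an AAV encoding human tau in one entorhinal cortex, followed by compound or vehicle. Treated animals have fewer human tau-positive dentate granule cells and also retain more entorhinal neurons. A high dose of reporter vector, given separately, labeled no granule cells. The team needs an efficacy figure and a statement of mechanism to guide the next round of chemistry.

Most people would first calculate the percentage fall in positive granule cells and call it inhibition of propagation, citing the clean reporter group. Yet dying terminals may release vector that transduces granule cells, and this could supply the whole signal. A compound that merely keeps axons alive would then lower the count. The reporter group tests only intact axons, so even at a higher dose it lends no weight to protein transfer. Establish what the count measures before assigning a mechanism.

1. Identify a toxic and a subtoxic tau dose. Calculate entorhinal survival as 100 × injected-side neuron count ÷ opposite-side count. Assess terminals with a pathway-specific marker, such as zinc staining for the lateral perforant pathway, since sprouting can conceal losses in general synaptic stains.

2. Run both doses beside reporter alone and reporter combined with the toxic dose. The combined group matters most, because it places the reporter in a dying pathway. Hold capsid, promoter and survival time constant, and equalize total particles between the reporter groups.

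3. Examine the granule cells. Reporter that appears only with degeneration indicates nonspecific spread and suggests vector release. Tau without reporter, despite degeneration and a sensitive stain, favors protein transfer.

4. Perform in situ hybridization for transgene RNA and assay isolated granule cells for vector genomes. Bulk tissue is unsuitable because it includes incoming axons. Protein with neither nucleic acid supports transfer. This check is needed because the case for vector release is indirect, and reporter protein might itself leak and be absorbed.

5. Present downstream counts alongside pathway survival for each treatment. When survival rises as counts fall, reduced vector release could explain the benefit, even with unchanged transgene expression.

For now, the team can report a better preserved pathway and fewer positive target cells. These data do not justify optimizing the compound as a propagation inhibitor.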